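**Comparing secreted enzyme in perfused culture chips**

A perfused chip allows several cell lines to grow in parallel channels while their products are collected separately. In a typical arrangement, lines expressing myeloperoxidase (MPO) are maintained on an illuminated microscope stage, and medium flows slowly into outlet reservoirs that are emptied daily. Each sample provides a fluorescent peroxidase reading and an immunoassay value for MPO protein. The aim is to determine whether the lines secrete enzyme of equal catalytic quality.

The enzyme needs protection from the moment it is secreted. Hydrogen peroxide from cells and illuminated medium irreversibly inactivates MPO in both channels and reservoirs, yet the immunoassay still detects it. Because exposure differs among lines, the uncorrected ratio confounds enzyme quality with damage.

Supply catalase in complete inlet medium, renew the feed daily, and shade the whole fluid path. Begin near 0.5 µM. No optimum is established for chips, so titrate until specific activity levels off in every line, then use one dose throughout. Include unprotected channels and catalase-fed untransfected cells. Supplement collected effluent with 50 nM catalase and 1 mM PMSF, clarify it, and freeze it at −80°C.

Catalase also competes for peroxide in fluorescent assays. Therefore, bind MPO to immobilized antibody and wash before adding substrate. Determine antigen in separate wells, using one purified standard for both measurements:

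Relative specific activity (%) = 100 × active MPO / total MPO.

Protected samples should approach the standard. Only differences that remain at saturating catalase point to the enzyme itself.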